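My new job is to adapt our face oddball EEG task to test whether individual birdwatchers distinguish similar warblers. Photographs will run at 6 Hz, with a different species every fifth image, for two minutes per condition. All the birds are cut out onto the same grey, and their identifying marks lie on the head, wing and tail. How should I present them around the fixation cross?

Habitat could give the species away in ordinary photographs, but the uniform grey removes that concern.

The harder matter is that the useful information is both scattered and delicate. I could gather it near the fovea by scaling everything down, but delicate features may then be unreadable in one look. If wing bars and eye rings were lost that way, I'd be scoring experts as novices.

Faces give me grounds for caution. At 3° tall, only about one adult in seven has a significant identity response at all five fixation points, and position doesn't clearly stop mattering. Detection reaches its ceiling around 6.7°. I can't assume that birds share those numbers.

I'll start at 6.7° tall and pilot 8.5° and 12° as well, with fixation on the head, wing and body centre. For each, I'll count the observers whose summed oddball harmonics exceed z = 1.64, without taking the 6 Hz peak as reassurance. If size is limiting, that count should climb with enlargement, and I'll use the smallest size at which it has stopped climbing.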